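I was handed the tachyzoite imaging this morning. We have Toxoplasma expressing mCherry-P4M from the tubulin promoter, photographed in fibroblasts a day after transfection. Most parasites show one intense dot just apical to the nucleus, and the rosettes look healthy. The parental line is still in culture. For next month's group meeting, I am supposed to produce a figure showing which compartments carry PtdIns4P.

I am tempted to label that dot "Golgi", but would it exist without the probe? P4M binds very tightly, and this promoter is strong. Together they can pile dense granule cargo into a cluster of small vesicles, probably by tying up the lipid needed for granule maturation. Healthy rosettes settle nothing, because affected parasites grow normally.

Above all, I need to see the cargo beside that of the parental line.

1. I will prepare parental parasites, P4M, non-binding P4M K568A and the weak binder GOLPH3, avoiding tandem domains.
2. I will stain for GRA3 and the trans-Golgi marker TgSORTLR, hold the imaging settings constant and bin by total probe fluorescence. Even GOLPH3 can cause trouble when very bright.
3. Using GRA3 alone, I will call granules dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates. The mutant losing its own dot proves little, since it would miss a native pool too.
4. I will check overlap. An induced dot should follow GRA3 closely and TgSORTLR poorly.
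5. I will note cell-cycle stage, because P4M moves to the Golgi as division starts while the cargo stays clustered.
6. To confirm, I will calculate secreted GRA3 as [(vacuole membrane intensity − parasite nucleus intensity) × membrane area] / [(whole vacuole intensity − background intensity) × whole vacuole area], using mean intensities. A fall of about half would fit the artefact. Electron microscopy should show vesicles near 150 nm instead of the normal 250 nm.

If we make stable lines, I will add an auxin degron and select clones with the probe suppressed.

My figure will use only brightness bins with parental-looking granules. I expect a juxtanuclear stack and small apical puncta, though I cannot claim their relative pool sizes. Any extra cargo cluster gets labelled as probe-induced.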